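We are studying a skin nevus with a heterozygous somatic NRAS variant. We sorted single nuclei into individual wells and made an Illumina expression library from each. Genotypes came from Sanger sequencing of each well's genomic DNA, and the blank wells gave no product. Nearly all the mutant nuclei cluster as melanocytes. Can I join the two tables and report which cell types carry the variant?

Yes, join them by well and count mutants per cell type. Excess mutant calls are a concern when long reads from pooled, amplified cDNA are assigned to nuclei by barcode alone. In that design, you would establish carrier types using only UMIs also found in the Illumina data for the gene. Your genotypes come from genomic DNA in separate wells, so there are no pooled cDNA molecules to verify. Use your ordinary trace quality and doublet checks, allow for allelic dropout, and report how many nuclei were genotyped in each type.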